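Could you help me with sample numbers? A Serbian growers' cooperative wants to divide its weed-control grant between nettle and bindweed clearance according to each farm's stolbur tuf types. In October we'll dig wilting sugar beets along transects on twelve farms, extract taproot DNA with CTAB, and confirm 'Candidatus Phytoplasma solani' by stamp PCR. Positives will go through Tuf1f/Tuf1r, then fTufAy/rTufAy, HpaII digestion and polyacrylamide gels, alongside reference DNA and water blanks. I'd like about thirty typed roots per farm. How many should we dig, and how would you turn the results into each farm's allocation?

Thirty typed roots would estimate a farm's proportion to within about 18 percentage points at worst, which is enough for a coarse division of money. Before choosing a number to dig, I need to ask whether this assay will detect and distinguish every strain in beet. Principles cannot settle that, and two limits have emerged only through experiments on this crop, though the evidence is still thin. The standard tuf primers can fail on almost half of stamp-positive roots. HpaII also reads tuf-d, which can dominate in beet, as tuf-b. Spare roots would fix neither problem.

Dig about fifty per farm, assuming that two thirds are infected, which is my guess. Tally missing tuf bands among the first farm's positives to see your own failure rate. Run all failures through fusAF1/tufBR1 followed by fusAF2/tufBR1, which tends to recover most. Sequence the products of both systems, since that identifies tuf-d and separates nettle-associated tuf-b2 from tuf-b1.

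Then allocate in rough proportion to each farm's infected roots, crediting tuf-a and tuf-b2 to nettle and tuf-b1 tentatively to bindweed. Keep the share for tuf-d and double failures unspent, because those results point reliably to neither weed.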